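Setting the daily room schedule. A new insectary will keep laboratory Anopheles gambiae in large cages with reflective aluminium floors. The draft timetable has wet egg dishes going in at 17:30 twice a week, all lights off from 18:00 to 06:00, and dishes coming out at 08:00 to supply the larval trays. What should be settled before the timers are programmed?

A wet dish in a fully dark room is customary, but in such cages these females often leave eggs on the floor, shortchanging the trays. Schedule two dark collections over cleaned floors, inspecting each morning. If floor eggs are scarce, keep the draft. Otherwise, aim a dim lamp at each dish all night. Lit dishes serve for routine collection, though the gain could be small or large, so alternate lit and dark nights, cleaning beforehand, keeping dishes in place and counting both dish and floor. If lighting increases the dish's share, timetable it for every collection night.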